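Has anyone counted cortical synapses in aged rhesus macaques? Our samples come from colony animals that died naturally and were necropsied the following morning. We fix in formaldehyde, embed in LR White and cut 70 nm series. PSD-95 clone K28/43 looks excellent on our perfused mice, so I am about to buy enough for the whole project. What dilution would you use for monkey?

The overnight wait before fixation makes your samples resemble human autopsy material, so hold the bulk order. In resin sections of autopsy cortex, K28/43 gives next to no synaptic labeling, despite working on mouse and surgical tissue. You could mistake that for dramatic loss with age, and extra antibody may only add background. The reason is unproven, and whether macaque behaves likewise is something you will have to test.

Buy small amounts of its siblings K28/77, K28/74 and K28/37, which do label human autopsy cortex. Run dilution series beside K28/43 on ribbons from several of your necropsied animals, adding synapsin and an independent PSD-95 antibody. Mask lipofuscin, which is abundant in old brains. Look for spots that recur in adjacent sections, touch presynaptic labeling and are absent from nuclei.

For each clone, work out how many reference-defined synapses it finds per unit volume and what share of its spots are synaptic. Order the one that does well on both and use it for every animal. If density falls with age, reproduce the fall with another working clone.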